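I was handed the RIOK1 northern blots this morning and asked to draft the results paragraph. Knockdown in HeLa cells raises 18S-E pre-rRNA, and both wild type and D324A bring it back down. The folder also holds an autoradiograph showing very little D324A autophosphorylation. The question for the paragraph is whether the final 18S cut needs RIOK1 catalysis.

I cannot call catalysis dispensable from this. On matured 40S particles, D324A appears to hold ADP and a phospho-aspartate, so it may split one ATP, permit the cut and stay stuck. Neither this autoradiograph nor a free-phosphate assay would exclude that. I will write that D324A supports processing and that repeated turnover appears unnecessary. To go further, I need to compare buffer, ATP and AMP-PNP on uncleaved particles, where stimulation by the analogue would favour binding alone. I also need a single-turnover reaction with alpha-labelled ATP, denatured so that bound ADP counts.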